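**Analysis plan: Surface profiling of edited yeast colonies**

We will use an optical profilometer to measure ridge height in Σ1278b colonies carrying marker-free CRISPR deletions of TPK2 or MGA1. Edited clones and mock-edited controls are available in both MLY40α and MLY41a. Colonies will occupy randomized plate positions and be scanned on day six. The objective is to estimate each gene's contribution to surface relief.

Single-gene effects will be estimated only in backgrounds with sequence-verified intact RIM15, beginning with MLY41a. MLY40α carries the nonsense allele 1216G>T, which barely changes colonies alone but magnifies both deletions' effects, so subtracting mock-edited controls cannot correct for it. Its edited clones will be analyzed separately as double mutants. We will repair RIM15 in the MATα clones and controls to distinguish this interaction from the smaller reduction in complexity associated with MATα itself. Because existing evidence is qualitative, these repaired strains will also test whether the interaction holds for ridge height.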